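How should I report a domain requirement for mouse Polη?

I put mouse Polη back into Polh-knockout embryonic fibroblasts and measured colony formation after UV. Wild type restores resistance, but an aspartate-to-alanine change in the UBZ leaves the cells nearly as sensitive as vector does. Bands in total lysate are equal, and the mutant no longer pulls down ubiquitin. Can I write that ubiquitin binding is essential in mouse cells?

Your equal bands come from total lysate, which says nothing about how much mutant is on chromatin. Human UBZ point mutants can be depleted there and rescue far worse than a nuclear-targeted truncation missing the entire domain. "Essential" may therefore be an overstatement.

Use an alignment to build the mouse counterpart of human residues 1–511, append a nuclear localization signal, and confirm folding and polymerase activity. Pair it with full-length protein mutated in PIP2, the terminal PCNA-binding box. For each line, with and without UV, blot total, detergent-soluble, micrococcal nuclease-released and insoluble protein.

If your mutant is chromatin-poor and the truncation outperforms it, report (PIP2 mutant − truncation)/(wild type − vector), using doses that leave 37% of colonies at comparable expression. If both designs fail equally despite normal loading, your claim is stronger.

PCNA contacts may hide a UBZ role, so also disable every PIP box in both lengths. Weaker rescue by the short form supports such a role.

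The deletion removes other partner sites too. The precedent is from short-term assays in human cells, so mouse colonies may behave differently.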